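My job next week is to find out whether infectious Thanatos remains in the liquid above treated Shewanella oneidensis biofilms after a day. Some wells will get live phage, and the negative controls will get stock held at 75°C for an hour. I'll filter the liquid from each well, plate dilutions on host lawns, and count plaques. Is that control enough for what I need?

Heated stock may increase attached biomass, which matters when it is the baseline for a crystal violet fold change. Results vary by lab, so for that measurement I'd check ours against plain medium. My readout here is plaques, though, and extra biomass can't create them. Heated stock is therefore a valid negative control. I'll plate both sets of samples as planned, confirm that the control lawns have no plaques, and report PFU per mL as the count divided by the product of the dilution and the volume plated in mL.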